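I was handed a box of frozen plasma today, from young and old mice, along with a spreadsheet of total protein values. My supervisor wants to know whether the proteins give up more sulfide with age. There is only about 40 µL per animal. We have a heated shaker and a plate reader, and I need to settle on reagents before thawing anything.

What actually frees the sulfide? My instinct is to reach for ascorbate, but alkali does the job unaided, and in hot NaOH ascorbate costs much of the yield. The reason isn't established. I'll leave it on the shelf.

I'll dilute each plasma to 0.5 mg protein in 50 µL. That needs just three additions: 100 µL of 0.4 M trisodium phosphate, since NaOH would add scatter; 50 µL of 0.5 M SDS, to keep cooked protein dissolved; and 15 µL of 10% zinc acetate. The zinc has to be waiting when the sulfide emerges, so only then do I cap and shake for 45 minutes at 95 °C.

Afterwards I'll wash the pellets three times, develop methylene blue and compare absorbance at 663 nm with standards and blanks taken through everything.

Plasma can depress recovery a little, so I should spike some with albumin first. Whatever age difference appears, I can only call it a difference in alkali-labile sulfur, since ordinary disulfides feed this signal too.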